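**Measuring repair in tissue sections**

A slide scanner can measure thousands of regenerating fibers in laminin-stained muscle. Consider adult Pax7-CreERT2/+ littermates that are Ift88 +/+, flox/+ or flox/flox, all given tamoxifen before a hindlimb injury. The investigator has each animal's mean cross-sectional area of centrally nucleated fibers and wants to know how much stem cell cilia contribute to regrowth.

Compare flox/flox with +/+ animals, and report flox/+ separately. Although heterozygotes look like convenient extra controls, deleting one Ift88 allele in muscle stem cells can impair both ciliation and regeneration. Including them scales the measured difference by (1 − ph), where p is their proportion among controls and h is their fraction of the knockout deficit. Scanning more fibers cannot remove this bias. Since evidence for the size of h is sparse, estimate it from your group means as (wild type − heterozygote)/(wild type − knockout), and never pool merely because a difference is nonsignificant.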